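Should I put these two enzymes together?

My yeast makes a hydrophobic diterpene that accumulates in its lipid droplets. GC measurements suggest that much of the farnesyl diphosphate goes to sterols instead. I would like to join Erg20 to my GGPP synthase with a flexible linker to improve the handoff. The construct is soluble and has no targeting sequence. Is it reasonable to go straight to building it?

Most people would simply try the fusion, and that is right here. Colocalization can backfire when several enzymes are anchored on droplets and apparently compete for surface. Labs disagree about that cost, so anchored combinations need checking against the best single anchor. Your protein stays in the cytosol and takes up no droplet surface, wherever the product ends up. Build both domain orders, confirm full-length expression, and compare diterpene titers with a strain expressing the two enzymes separately at similar levels.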